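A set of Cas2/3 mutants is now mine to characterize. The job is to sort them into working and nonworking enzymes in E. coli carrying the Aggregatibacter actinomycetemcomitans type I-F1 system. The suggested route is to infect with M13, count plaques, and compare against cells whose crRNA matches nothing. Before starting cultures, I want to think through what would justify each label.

A quick plaque screen could fill my "working" column with dead enzymes. Cascade doesn't need Cas2/3 to suppress M13 plaques in this system. The unmatched crRNA is no safeguard, because those cells neither bind nor degrade the target.

I need a readout to which Cas2/3 adds something, and transformation with a multicopy target plasmid provides it. I'll take colonies per microgram for the non-target plasmid over colonies per microgram for the target. Even there, Cascade accounts for a sizeable part of the interference, so I have to measure its share.

Could I get that by mismatching positions 27–32 from the PAM? That stops cleavage and keeps affinity in vitro, but it shortens the R-loop and might set my baseline too low. I'll use the fully matched target and leave out Cas2/3.

So the mutants go in triplicate beside Cascade with empty vector and Cascade with wild type, all sharing host, crRNA and induction. With those controls clearly further apart than the scatter, I'll write "working" only for mutants that rise above Cascade alone, and note how close each comes to wild type.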